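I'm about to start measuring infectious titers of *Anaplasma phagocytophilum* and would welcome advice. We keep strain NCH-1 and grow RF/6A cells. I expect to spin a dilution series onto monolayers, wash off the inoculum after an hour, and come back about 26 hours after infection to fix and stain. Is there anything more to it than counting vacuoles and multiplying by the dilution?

Yes, you need to hold the infection in its first round. From about 18 h, vacuoles expel their contents, and the freed bacteria start small vacuoles nearby. The net result at 26 h is about fourfold fewer vacuoles per cell than if release were prevented, so your titer would be much too low.

Inoculate confluent 96-well cultures with 100 µL of duplicate twofold dilutions, made immediately after brief sonication. Spin at 1,000 × g for 3 min, allow 1 h at 37°C, wash twice with warm Hanks solution, and feed with antibiotic-free medium.

**Sixteen hours after inoculation, bring the wells to 105 µM chloramphenicol (34 µg/mL).** Leave it there until you fix at 24 to 26 h, using ice-cold methanol for 10 min.

Score vacuoles that stain with both DAPI and P44 antiserum. Pick dilutions that give under 50 per 40× field and halve from step to step, and average four fields. Multiply that mean by the number of field areas in a well and by the fold dilution, then divide by 0.1 mL to get your titer.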